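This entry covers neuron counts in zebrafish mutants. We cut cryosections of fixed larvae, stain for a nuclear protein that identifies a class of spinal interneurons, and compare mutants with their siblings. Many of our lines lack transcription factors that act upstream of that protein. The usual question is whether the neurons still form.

1. Validate detection in mutant tissue where these neurons persist. They may contain less marker and stay invisible while siblings stain brightly.
2. Compare citrate, acetone and both on adjacent mutant sections, including no-primary controls to expose background. Use acetone at −20°C for 10 minutes, then air-dry for 10 minutes before blocking. Testing matters because its limited support comes from mouse PAX7, and it can damage epitopes and reporters.
3. Process both genotypes with the best mutant condition, so counts are comparable.
4. Check an independent marker before claiming absence, because unstained neurons may remain.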